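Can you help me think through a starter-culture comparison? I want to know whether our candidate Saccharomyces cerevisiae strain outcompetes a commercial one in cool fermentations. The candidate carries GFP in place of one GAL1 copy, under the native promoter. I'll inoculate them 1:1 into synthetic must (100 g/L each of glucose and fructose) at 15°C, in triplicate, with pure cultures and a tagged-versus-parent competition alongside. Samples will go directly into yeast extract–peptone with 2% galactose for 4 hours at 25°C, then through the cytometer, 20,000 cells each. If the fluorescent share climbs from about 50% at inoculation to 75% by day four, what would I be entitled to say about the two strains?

The GAL1 promoter stays off in the must, so your candidate competes without making GFP, and the galactose step simply reveals which cells are which. Your pure cultures show whether induction is complete at each sampling time, including whether carried-over sugar is holding it back.

Cells could divide during those four hours, but only a difference in growth between the strains would alter their proportions. Moving from 50% to 75% means a threefold change in their ratio, which requires about 1.6 extra doublings by the candidate. Yeast transferred from a cool, glucose-rich must need time to adapt to galactose, and will probably manage roughly one doubling at most in four hours at 25°C. Even if the commercial strain did not divide at all, that would fall short, and the realistic difference is much smaller. Your inoculation sample also goes through the same induction and reads about 50%.

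Counting error with 20,000 cells is only about 0.3 percentage points, so agreement among the three fermentations is the uncertainty to report. The tagged-versus-parent competition will show whether the label has any effect of its own.

With consistent replicates and that control staying near 1:1, you can say that your candidate outcompetes the commercial strain in synthetic must at 15°C, going from equal numbers to about three to one over the first four days.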